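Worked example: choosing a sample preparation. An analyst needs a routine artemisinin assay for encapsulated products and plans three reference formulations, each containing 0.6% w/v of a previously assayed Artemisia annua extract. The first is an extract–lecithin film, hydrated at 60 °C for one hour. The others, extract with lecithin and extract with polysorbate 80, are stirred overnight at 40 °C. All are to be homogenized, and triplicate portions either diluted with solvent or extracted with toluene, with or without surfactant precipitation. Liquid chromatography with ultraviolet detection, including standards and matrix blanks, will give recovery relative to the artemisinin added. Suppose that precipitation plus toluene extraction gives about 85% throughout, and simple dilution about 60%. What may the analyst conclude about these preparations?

The analyst may conclude that precipitation plus toluene extraction is the better preparation for all three formulations, and that simple dilution substantially underestimates their artemisinin, probably through incomplete release.

Could heating during formulation have destroyed the missing drug? Both methods sample the same homogenized batches, so any degradation affects both and cannot explain the 25-point gap. Recovering 85% also limits such loss to roughly 15% at most, and the agreement between the 60 °C and 40 °C formulations gives no hint of heat damage. Precipitation plus extraction is therefore the method to take into routine validation, allowing for its recovery of about 85%.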